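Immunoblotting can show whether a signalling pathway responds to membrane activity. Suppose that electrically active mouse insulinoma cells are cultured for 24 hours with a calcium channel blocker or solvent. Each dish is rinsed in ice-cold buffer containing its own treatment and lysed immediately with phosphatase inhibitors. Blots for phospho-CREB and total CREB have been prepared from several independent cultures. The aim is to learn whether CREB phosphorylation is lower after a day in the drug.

Excitable cells can compensate for prolonged silence, so that removing a blocker sends their activity above its starting level. This matters whenever living cells spend time without the drug before the measurement, as they do when replated or injected. Phospho-CREB and subsequent growth may then reflect stimulation.

Here the rinse contains the blocker and lysis follows at once. The cells never have a chance to resume firing, so the lysate represents the treated state and routine densitometry is appropriate.

Choose exposures within the detector's linear range and subtract local background from each band. Divide phospho-CREB by total CREB for every lane, and confirm even loading with a total protein stain. Next, divide each treated value by its matched solvent value from the same blot. Average the log ratios across independent cultures, calculate a confidence interval and convert back to a fold change.

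A value reliably below one means that CREB phosphorylation is reduced at 24 hours of treatment. No recovery time course is needed to support that statement.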